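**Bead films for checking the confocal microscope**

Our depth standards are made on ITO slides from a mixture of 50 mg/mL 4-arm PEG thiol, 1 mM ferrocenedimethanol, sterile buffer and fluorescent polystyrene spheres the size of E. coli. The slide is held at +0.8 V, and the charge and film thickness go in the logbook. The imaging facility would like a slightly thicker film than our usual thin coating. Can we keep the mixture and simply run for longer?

Yes. Extra time can be futile at 1 mM when the mixture contains live cells, which probably reduce the oxidized mediator before it can crosslink thiols. The particles here are polystyrene and do not compete for the oxidant. Bead suspensions can gel even at 0.5 mM, so proceed as usual.

1. Keep the recipe and potential unchanged, so that the logbook remains a valid guide.
2. Plot the logged thicknesses against charge, Q = ∫I dt, and estimate the charge for the new film. Allow for diminishing returns, because growth slows as a film thickens.
3. Mix the spheres well and wait the usual interval after loading. Settling changes how many become trapped.
4. Deposit until you reach the chosen charge, then rinse to remove loose spheres and uncrosslinked polymer.
5. Measure the first film with a confocal stack, having labeled about 0.1% of its PEG in a contrasting color. The spheres alone would not reveal any empty gel above them.
6. Adjust the time if necessary and log the setting, so that the next person can reproduce it.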